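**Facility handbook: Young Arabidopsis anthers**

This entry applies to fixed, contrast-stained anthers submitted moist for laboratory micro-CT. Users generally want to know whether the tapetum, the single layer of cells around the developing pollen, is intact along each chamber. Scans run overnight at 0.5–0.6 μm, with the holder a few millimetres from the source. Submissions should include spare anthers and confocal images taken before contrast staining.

The critical detail is that a fragile cell layer spends all night beside the source. Radiant heat can blur or distort it, which settling cannot prevent and drift correction cannot repair.

1. Set the anther in just-melted cocoa butter in a 4 mm plastic straw, to support it and prevent drying.

2. **Surround the specimen's position with a few snug layers of reflective Mylar.** This matters most, since it deflects heat with little X-ray loss. Fasten it out of view and check a full rotation to avoid snagging.

3. Equilibrate, then compare same-angle projections several minutes apart to detect movement. If it persists, increase the layers or distance before scanning.

4. Try segmenting by intensity, because the crystalline butter looks uniform even at this resolution.

5. Confirm the tapetum histologically and compare chamber shapes with the confocal images, because sharply imaged tissue may still have shrunk.

The benefit for anthers is unproven. Assess it on a spare, running the wrapped scan before the bare one because damage can persist.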